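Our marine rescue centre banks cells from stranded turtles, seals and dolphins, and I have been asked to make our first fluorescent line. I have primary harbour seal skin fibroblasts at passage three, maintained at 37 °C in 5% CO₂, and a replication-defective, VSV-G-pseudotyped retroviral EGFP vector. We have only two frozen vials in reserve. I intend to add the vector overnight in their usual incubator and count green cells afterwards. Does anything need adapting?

Mammalian retroviral vectors deliver genes well near mammalian body temperature and can perform poorly in much cooler cultures. That is why turtle fibroblasts kept near 26 °C benefit from spending the 12–20 hours of infection at 37 °C. Your seal cells already grow at 37 °C, so their usual incubator suits the vector too, and your plan is sound.

Work at biosafety level 2 with dividing cells at roughly 40% confluence. For each well of a six-well plate, prepare 2 mL of a 1:1 mixture of filtered supernatant and complete medium, containing 4–8 µg/mL polybrene. Leave it on for about 16 hours, exchange it for 2 mL of fresh medium, and carry on culturing at 37 °C. Read EGFP after about three days, and look again a few days later if growth is slow.

Keep one untreated well to set the fluorescence background and one polybrene-only well to reveal toxicity. If few cells turn green, check the vector titre and whether the culture was actively dividing.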